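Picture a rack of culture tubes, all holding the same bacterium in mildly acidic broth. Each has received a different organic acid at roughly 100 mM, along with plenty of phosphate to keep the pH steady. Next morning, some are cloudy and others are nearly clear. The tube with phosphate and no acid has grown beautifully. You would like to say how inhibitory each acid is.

What did that last tube prove? Only that the cells cope with phosphate when nothing else troubles them. Add an acid, and the same phosphate can turn partial inhibition into no growth at all. It can even make a helpful acid look harmful. With one buffer concentration, you cannot see that happening.

So turn your rack into a grid. The rows are your acids, plus a row with none. The columns are 0, 10, 50 and 100 mM phosphate. Start everything at the same pH and use three independent cultures. Subtract blanks, then divide each turbidity by the acid-free value in its column. Now read across. If the ratio changes, suspect an interaction, and look at final pH, since drift could do that too. Work with the least buffer that holds pH, provided neighboring columns agree. Otherwise, report them all.

Would matching sodium rescue the original rack? No. Ionic strength depends on charge squared, so you would raise it without equalizing it, and it may be the cause. The mechanism is unsettled and the evidence slim, which is why you run the grid yourself.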